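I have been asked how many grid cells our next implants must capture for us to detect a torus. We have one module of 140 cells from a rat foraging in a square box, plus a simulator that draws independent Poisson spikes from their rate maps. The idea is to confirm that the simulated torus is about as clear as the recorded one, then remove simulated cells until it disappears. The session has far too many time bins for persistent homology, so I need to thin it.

Recorded grid cells show their torus in the most active population vectors and largely lose it in random ones. Independent Poisson cells do the opposite, probably because their busiest bins are chance excesses of spikes. Thinning at random could therefore flatter my simulator and make the cell target misleading.

I will take two subsets from each dataset's movement periods: the 15,000 vectors with the highest mean activity and 15,000 random ones. I also need a control simulation, with every rate multiplied by one rectified sum of cosines at our spike spectrum's peaks, scaled to average one. It should respond to selection as the recording does.

Every subset gets six principal components, density-based reduction to 1,200 points, and persistent homology. I will look for two long H1 bars coexisting with one long H2 bar, judged against shuffles, over about 20 simulations and draws.

Only then will I remove cells, reporting the required count for every dataset under both rules. The reversal's size is poorly known, so I must measure it here before recommending a number.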